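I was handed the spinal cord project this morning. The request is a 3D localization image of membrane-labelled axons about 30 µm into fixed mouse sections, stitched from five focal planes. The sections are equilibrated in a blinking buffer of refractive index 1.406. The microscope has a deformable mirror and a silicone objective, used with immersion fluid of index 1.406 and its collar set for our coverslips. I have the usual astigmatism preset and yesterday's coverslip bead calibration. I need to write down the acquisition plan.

My first question is whether the preset will hold at 30 µm. With an oil objective and glycerol-mounted tissue, it might not. That mismatch generates spherical aberration in proportion to depth, and the higher orders remaining after correction wash out ellipticity. I would then simulate the spots and raise the astigmatism at each depth to preserve the calibration curve.

Here, though, the buffer and immersion fluid are both 1.406. The mismatch path error is depth multiplied by √(ns² − NA²ρ²) − √(ni² − NA²ρ²), with ρ the normalized pupil radius. When the sample index ns equals the immersion index ni, those terms cancel across the pupil. There is no accumulating mismatch to compensate for, so I will use the preset and the existing calibration.

1. I will put the beads back on briefly and confirm that their width difference against z still follows yesterday's curve.
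2. I will find a well-labelled axon, note its depth and make sure single blinks stand clear of the background.
3. I will optimize the mirror on the blinking molecules, since the tissue can still introduce local aberrations. It needs no depth-dependent spherical pre-correction.
4. I will add the usual astigmatism and look for spots stretching one way above focus and the perpendicular way below it.
5. I will make a few known stage steps as my routine check. With matched indices, the fitted z shifts should equal the steps in size.
6. I will record the five planes with generous overlap, keeping the same amplitude throughout.
7. I will assign z from the bead curve, correct drift and merge using the stage positions, without rescaling for focal shift.

Finally, I will check that shared structures coincide between planes and that the axons look hollow in cross-section. Then I can send the reconstruction back with the settings I used.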